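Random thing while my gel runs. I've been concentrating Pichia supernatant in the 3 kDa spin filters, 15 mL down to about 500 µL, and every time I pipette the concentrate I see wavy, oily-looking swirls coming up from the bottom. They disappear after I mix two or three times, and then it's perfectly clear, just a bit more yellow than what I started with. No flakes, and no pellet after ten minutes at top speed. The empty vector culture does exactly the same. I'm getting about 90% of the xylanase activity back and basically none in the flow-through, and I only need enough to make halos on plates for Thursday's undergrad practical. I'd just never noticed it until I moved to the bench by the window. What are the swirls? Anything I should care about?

The swirls are schlieren, and they're harmless. During the spin, protein and other large molecules build up at the membrane and sink into a dense layer at the bottom. That layer has a higher refractive index than the liquid above, so it bends light as you stir it up, like syrup in water. The window just gives you better lighting to see it.

The yellow is normal too, since pigments from the medium and culture are partly retained. With a clear solution, no pellet and 90% of the activity back, there's nothing to change.

For Thursday:

- Mix the concentrate in the filter before taking any out, so every aliquot has the same strength.
- Keep it at 4 °C, and pass it through a low-binding 0.22 µm spin filter if the plates will incubate overnight or longer.
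- If you have a spare plate, spot 5 to 10 µL each of neat, 1:10 and 1:100 beside the empty vector control. At 30-fold concentration, you may need to dilute it to keep the students' halos from merging.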